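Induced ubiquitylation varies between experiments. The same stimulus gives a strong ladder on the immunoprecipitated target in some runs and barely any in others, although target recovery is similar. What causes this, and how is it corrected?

The likeliest cause is variable deubiquitylation after lysis. Deubiquitylases remain active in ordinary IP buffers and strip chains while leaving the target intact, so recovery looks normal. Add 10 to 20 mM freshly dissolved N-ethylmaleimide and 1 to 5 mM EDTA, and keep handling cold, brief and consistent. Better still, lyse in 1% SDS, heat at 95°C for ten minutes, and dilute tenfold into Triton buffer before the IP.

Next comes variation in the response itself. Ubiquitylation can peak and fade within minutes, so run a time course and stagger treatments to keep harvest times exact. Standardise confluence and serum starvation, and use single-use aliquots of stimulus. If the modified target is degraded, 10 µM MG132 may help, but keep its timing fixed. Pretreatment with proteasome or p97/VCP inhibitors can weaken an induced ladder, probably by depleting free ubiquitin. This doesn't happen in every system, so compare vehicle, a 30 to 60 minute pretreatment and addition with the stimulus, and keep the inhibitor only if it beats vehicle.

Uneven transfer of large conjugates can also remove the ladder while sparing the unmodified band. Use a gradient gel and wet transfer, and check the top of the membrane with Ponceau. If you transfect tagged ubiquitin, variable expression is another source, avoided by detecting endogenous ubiquitin.

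To distinguish these, blot saved inputs from good and bad runs together for total ubiquitin and a pathway activation marker. Weak activation implicates the stimulus or cells, whereas loss of large conjugates implicates handling. Then split one stimulated sample between your usual buffer and hot SDS. If SDS restores the ladder, adopt it routinely.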